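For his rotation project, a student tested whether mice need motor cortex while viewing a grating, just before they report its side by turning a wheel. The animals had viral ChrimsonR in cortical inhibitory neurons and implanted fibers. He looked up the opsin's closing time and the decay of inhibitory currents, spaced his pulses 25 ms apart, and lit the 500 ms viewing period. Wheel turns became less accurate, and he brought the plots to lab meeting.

Those errors could come from inhibition that persisted into the turn. Circuits can recover much more slowly than the time constants he used, so his 40 Hz may be about fourfold too fast. He should try 10 Hz with 2 ms, 2 mW pulses. Since evidence for that setting is slim, he should record at several rates in awake mice, then rerun the task at the lowest one that stops firing yet lets it resume promptly. Each region needs its own rate, with superior colliculus nearer 20 Hz.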